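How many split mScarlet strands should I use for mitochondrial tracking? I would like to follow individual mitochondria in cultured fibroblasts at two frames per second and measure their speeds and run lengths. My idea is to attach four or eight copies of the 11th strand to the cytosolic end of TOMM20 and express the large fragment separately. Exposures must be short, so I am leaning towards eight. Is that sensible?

Measure what the extra copies buy before choosing eight. Repeats do not always add up: with split mNeonGreen3A on H2B in HeLa cells, going from one native strand to four adds only about a third. Your red system may behave differently.

Make TOMM20 fusions with one, four and eight copies. Keep the plasmid ratio and total DNA constant, and divide mitochondrial red signal by a co-expressed green reference. More than about double at four copies is a reasonable bar for keeping your strand at that length.

Then look hard at the brightest cells. There is an optimized red strand that works as four repeats but aggregates as eight at high expression, and your tracker could mistake such clumps for mitochondria.

For mNG3A, the fix is to replace each repeat's Asp-Met-Met tail with one or two aspartates, optionally with tyrosine at position 12. Analogous changes to mScarlet would be an experiment, needing an unedited array alongside.

Use four copies if they clear the bar and track well, and take eight only if they add signal without clumping.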